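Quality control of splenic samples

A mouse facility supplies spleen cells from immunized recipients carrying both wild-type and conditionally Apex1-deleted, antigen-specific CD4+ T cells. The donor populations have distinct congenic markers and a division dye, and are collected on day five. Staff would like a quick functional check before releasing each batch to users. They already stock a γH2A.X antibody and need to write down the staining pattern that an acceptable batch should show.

The provisional specification should read "wild-type brighter than knockout." Requiring extra γH2A.X in the repair mutant would risk discarding correctly deleted batches. Normal activated T cells are several times brighter than naive cells, reflecting active replication and repair signaling. Apex1-deficient cells accumulate abasic sites, but make fewer of the cuts that can generate signal, and fewer survive to cycle vigorously.

Set the staining range with naive and activated wild-type cells. For each spleen, divide the median intensity of knockout donors by that of wild-type donors, expecting less than one. Compare matched division and DNA-content gates too, to see how much of the gap follows cycling.

Dimness alone cannot certify a batch, since unstimulated cells are also dim. Confirm deletion, quantify abasic sites in sorted donors with an aldehyde-reactive probe, and measure annexin V binding. Knockouts should exceed controls in both assays, with lesions most abundant beyond two divisions.

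This expectation is extrapolated from limited lymph node evidence, and other groups' findings are mixed. Validate it on the facility's own spleens before making it a release criterion.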